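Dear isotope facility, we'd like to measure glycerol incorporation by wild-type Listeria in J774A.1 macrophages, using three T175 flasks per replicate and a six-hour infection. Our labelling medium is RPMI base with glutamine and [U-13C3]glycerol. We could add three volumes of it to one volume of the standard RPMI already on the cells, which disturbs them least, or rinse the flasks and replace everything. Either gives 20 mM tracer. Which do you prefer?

Thank you for the details. The two methods match in tracer, but differ in how much of the old diet remains for the cells that must relay it. Even a remnant of a preferred nutrient can discourage a cell from absorbing another, so equal concentrations outside needn't mean equal delivery inside.

Standard RPMI starts at 11 mM glucose, and a fourfold dilution could leave nearly 3 mM, depending on how much has been consumed. You would risk sending us unlabelled samples from thriving cultures, and deciding that intracellular Listeria ignores glycerol.

Please rinse and replace. In these macrophages, glycerol labelling of both host and bacteria can disappear at 2.5 mM glucose. Uptake is probably what fails, and no safe lower level is known. Use normal growth medium right up to infection, then wash and add glucose-free RPMI with 20 mM tracer and 2 mM glutamine. Any later change must also be free of glucose, and dialysed serum is a sensible though untested precaution. Hold to your six hours, as that short exposure is what protects the cells.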